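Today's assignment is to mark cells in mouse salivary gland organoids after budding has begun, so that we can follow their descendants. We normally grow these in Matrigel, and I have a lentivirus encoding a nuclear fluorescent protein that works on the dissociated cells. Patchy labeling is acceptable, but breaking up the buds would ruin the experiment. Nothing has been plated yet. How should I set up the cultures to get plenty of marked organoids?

The decision that matters most is the gel. If I cast our usual domes and add vector later, I will get next to nothing. Diluting Matrigel with alginate particles sounds useless, given alginate's fine mesh, but that intuition fails here. With soft, dilute microgels, the large majority of organoids can become positive after the gel has set.

So I will combine packed 0.5 wt% alginate microgels with an equal volume of Matrigel at 4 °C, seed just below the surface, and warm to 37 °C for 5–10 minutes. Vector goes into the medium once buds appear. I will resist raising the alginate content, because that changes the mechanics and can alter organoid shape.

This is established only for breast cancer organoids with one reporter. I will therefore try a few doses and exposure times first, alongside plain Matrigel, cells transduced in suspension, and wells without vector, and confirm that budding looks normal. After a few days I will record how many organoids are positive and how much of each is labeled.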